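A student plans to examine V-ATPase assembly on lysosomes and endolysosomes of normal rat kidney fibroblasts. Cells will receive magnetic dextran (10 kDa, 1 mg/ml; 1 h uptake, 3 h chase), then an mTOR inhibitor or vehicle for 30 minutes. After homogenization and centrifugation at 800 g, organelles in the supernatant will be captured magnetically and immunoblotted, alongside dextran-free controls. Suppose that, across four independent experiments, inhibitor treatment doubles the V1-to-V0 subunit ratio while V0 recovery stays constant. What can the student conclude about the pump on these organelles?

Magnetic dextran enters by fluid-phase endocytosis, passes through early endosomes within minutes, and accumulates in endolysosomes and lysosomes over roughly one to two hours. The magnet retrieves the organelles containing it, while dextran-free controls reveal nonspecific capture. V0 is the pump's membrane sector, whereas V1 is recruited reversibly from the cytosol, so the V1-to-V0 ratio on captured organelles reports assembly.

One might ask whether a one-hour uptake and three-hour chase are long enough, since lysosomes are often loaded and chased for much longer. The schedule would mislead if much of the dextran were still in earlier compartments. However, even the last dextran taken up has had three hours to travel, comfortably longer than delivery takes. A longer chase might shift the balance between endolysosomes and storage lysosomes, but both belong to the population being studied. Loading also finishes before treatment, so both groups begin with the same labelled compartments, and constant V0 recovery is consistent with comparable capture.

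The student can conclude that 30 minutes of mTOR inhibition increases V-ATPase assembly on lysosomes and endolysosomes, with about twice as much V1 associated with an unchanged amount of V0. This fits recruitment of cytosolic V1 to V0 already in the membrane, and implies that mTOR activity normally restrains assembly of the pump on these organelles.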